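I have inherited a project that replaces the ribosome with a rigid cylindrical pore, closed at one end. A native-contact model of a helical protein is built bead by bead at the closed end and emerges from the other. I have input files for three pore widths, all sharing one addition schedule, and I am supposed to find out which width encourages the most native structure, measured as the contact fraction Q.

Reusing one quick schedule looks fair, but each new bead needs the earlier ones to move toward the mouth. If I feed them in faster than they diffuse away, they may pack together and raise Q. Transport probably depends on width and friction, so I could mistake a backlog in one pore for stabilization by its walls. That remains possible even if the protein only finishes folding outside.

I therefore need to justify the interval separately for each width. First I will release chains and time their escape, treating any interval far below that time as doubtful. That is only a rough screen. The deciding test is to run about 40 independent trajectories at my candidate interval and another 40 at ten times that interval, then compare mean Q, with uncertainties, length by length. Wherever they disagree, I will lengthen the interval and repeat. I will rank the pores only on converged curves.

The packing explanation is an inference from sparse evidence. I can probe it by halting growth midway and watching whether the surplus contacts fade.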